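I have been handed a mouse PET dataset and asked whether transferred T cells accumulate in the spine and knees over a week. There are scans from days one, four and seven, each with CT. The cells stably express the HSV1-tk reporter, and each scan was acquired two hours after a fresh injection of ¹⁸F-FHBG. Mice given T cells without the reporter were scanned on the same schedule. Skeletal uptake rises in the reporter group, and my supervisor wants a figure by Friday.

PET records where an isotope is, whether or not it is still inside a cell. That matters when cells are preloaded with ⁸⁹Zr-oxine or ⁶⁸Ga-oxine. As they die, the metal escapes, circulates and deposits in bone, where it resembles homing. For a zirconium experiment I would want deferoxamine given before the cells and throughout imaging, and for gallium I would want deferiprone.

These cells, though, carried no radiometal. They express an enzyme that traps a fluorine-18 probe supplied afresh for each scan. With a half-life of about 110 minutes, nothing from day one remains by day four. There is no store of metal to leak into the skeleton and nothing for a chelator to clear, so I will use the ordinary reporter analysis.

First, I will check the scanner calibration, the injected activities after subtracting syringe residue, and that uptake times really were consistent. I will correct images and doses for decay to the same moment.

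Second, I will draw knee and vertebral regions on CT, using the same rules for every mouse and staying clear of gut and bladder, where this probe is excreted.

Third, I will calculate percent injected dose per gram as 100 × tissue activity per gram ÷ injected activity, taking tissue density as 1 g/mL for the image values.

Fourth, I will compare each region with the same region in the nonreporter mice on that day. This accounts for ordinary probe background, including any skeletal uptake unrelated to the enzyme.

Finally, I will plot each animal over time and test the group difference with the mouse as the unit, allowing for repeated measurements. If the excess over controls grows, I will report accumulation of reporter-expressing cells. I will note that this could reflect either arrival or local division, and I will not convert it to cell numbers without a calibration.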